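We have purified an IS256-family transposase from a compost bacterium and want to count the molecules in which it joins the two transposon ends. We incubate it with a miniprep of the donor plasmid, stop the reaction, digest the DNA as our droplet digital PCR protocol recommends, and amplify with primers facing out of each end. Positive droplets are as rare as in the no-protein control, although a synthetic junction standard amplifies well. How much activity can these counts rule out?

A droplet turns positive when it holds a junction, so after background subtraction and Poisson correction:

Junctions counted = donor molecules sampled × fraction joined × detection efficiency.

The standard checks only the last factor. The fraction joined is fixed during incubation, when your miniprep was mostly supercoiled. A copy-out/paste-in transposase can fail to join ends detectably on supercoiled DNA yet work on linear DNA, even if it prefers supercoiled targets for integration. Digesting afterward cannot recover junctions that never formed. Your counts therefore limit activity on supercoiled donor only.

It follows that the cut must come first.

1. Cut the backbone once, sparing both ends and their flanks, and clean up the DNA.
2. Add submicromolar transposase to this donor and to an equal amount of supercoiled donor. Include one-ended and no-protein controls.
3. Stop both reactions, then linearize the supercoiled sample to equalize detection.
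4. Compare junctions per donor, and sequence products to confirm them.

The preference is known only from endpoint PCR on one enzyme. Adding relaxed circles will help separate relaxation from free DNA ends.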